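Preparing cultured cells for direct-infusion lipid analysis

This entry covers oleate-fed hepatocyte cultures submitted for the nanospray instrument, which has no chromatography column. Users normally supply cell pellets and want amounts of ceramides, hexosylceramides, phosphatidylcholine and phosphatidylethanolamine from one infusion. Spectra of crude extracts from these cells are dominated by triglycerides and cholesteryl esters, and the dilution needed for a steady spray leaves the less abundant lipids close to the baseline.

Remove the storage lipids with a single partition between hexane and methanol containing 2% water. Do not substitute the customary 95% methanol, which keeps phospholipids well but sends much of the ceramide into the hexane. The loss happens in the tube, so it applies to infusion just as it does to LC-MS.

1. Spike pellets with a standard for every class, including deuterated ceramide, and then extract and dry them. A phospholipid standard cannot report ceramide loss, and no standard restores lost sensitivity.
2. Prepare the lower phase by bringing 1.00 mL of water to 50.0 mL with anhydrous methanol. This is the critical step. Against dry methanol, 2% water costs roughly a quarter of the ceramide signal and 5% costs over half, with no evident chain-length trend. Omitting water lets noticeable fat through.
3. Add 2 mL of hexane and 1 mL of lower phase to extract equivalent to about 3 mg of tissue. Keep this ratio, since changing it changes recovery.
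4. Vortex for 30 seconds three times to equilibrate the lipids, then centrifuge for five minutes to separate the layers.
5. Transfer the top layer to a spare vial in case it is needed. Do not wash again with hexane, as that should take more ceramide.
6. Evaporate the bottom layer at 30°C under nitrogen, and dissolve it in infusion solvent. Dilute less than for crude extract, because the lighter fat load permits it.
7. Validate each new culture type, since the guide values derive only from mouse pancreas. Partition a pool at 0%, 2% and 5% water in triplicate. Calculate f = M/(M + H) for each class from its methanol and hexane amounts, corrected for response and dilution. Verify that standards match native lipids, and use the driest phase that gives acceptable fat removal.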